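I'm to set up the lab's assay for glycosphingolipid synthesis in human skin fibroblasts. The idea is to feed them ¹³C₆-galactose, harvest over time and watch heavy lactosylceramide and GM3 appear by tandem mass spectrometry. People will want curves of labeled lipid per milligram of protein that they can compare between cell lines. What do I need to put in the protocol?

The acquisition list comes first, because I can't recover a transition I never recorded. One galactose per lipid makes M+6 look sufficient, yet these cells mostly label both hexoses, even in high glucose. With M+6 alone, my curves would show under a third of the labeled material. Each singly charged precursor therefore needs two partners, 6.02 and 12.04 above it.

Next is the medium. A low-glucose formulation is tempting, as there would be less unlabeled sugar competing. But I might lose a good deal of labeling that way, for reasons nobody has pinned down. I'll stay with standard DMEM at 25 mM glucose.

At the bench, that means putting 100,000 cells in each well of a 12-well plate and refeeding the next day with 2.5 mM tracer in that medium. I'll spread the harvests across 7 to 38 hours and extract 30–50 µg of protein per sample. Normal lines vary, so several controls will share the schedule. Every point I plot will be M+6 plus M+12.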